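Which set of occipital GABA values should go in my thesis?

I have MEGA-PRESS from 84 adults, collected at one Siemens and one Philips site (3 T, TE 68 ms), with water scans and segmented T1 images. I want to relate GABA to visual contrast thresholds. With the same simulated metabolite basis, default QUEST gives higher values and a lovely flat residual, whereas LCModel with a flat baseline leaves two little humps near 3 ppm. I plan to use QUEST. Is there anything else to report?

Before choosing, look at how far QUEST's GABA component extends. Roughly half of your edited peak comes from macromolecules, and there is a separate, poorly understood signal at 3.2 ppm, usually strongest on Siemens. A metabolite basis has no entry for either. LCModel's humps may be those signals left in plain view, while QUEST without a baseline can stretch GABA over them. You would then be correlating contrast thresholds partly with an unrelated signal.

**Start with the picture.** Make one plot per vendor and method, showing group-mean data, every component, baseline and residual. Be suspicious if GABA spills over 3.2 ppm (probably an overestimate) or the baseline bulges beneath 3.0 ppm (probably an underestimate). If you cannot rerun anything, take the fit that avoids both, humps and all.

**Then refit if you can.** Add a two-proton Gaussian at 3.0 ppm with a full width at half maximum of 14 Hz, use a stiff baseline, and report its sum with GABA as GABA+. Inspect the widths again, since this Gaussian can take up the 3.2 ppm signal too. Simple Gaussian peak fitting is a comparable alternative.

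**Next, test against anatomy.** GABA is more plentiful in grey matter, so good estimates should rise with grey matter fraction. Take water-referenced values with no tissue correction. Within each method and site, calculate

scaled value = value × global median / median for that method and site.

Compute Spearman's correlation with grey matter fraction after removing bivariate outliers.

**Finally, compare methods.** Resample participants with replacement, recompute the difference between correlations each time, and distrust a method that is clearly lower. At your sample size each correlation is uncertain by about ±0.2, and it is an indirect measure of accuracy anyway. If the comparison is unclear, or your voxels have similar composition, go by the plots.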